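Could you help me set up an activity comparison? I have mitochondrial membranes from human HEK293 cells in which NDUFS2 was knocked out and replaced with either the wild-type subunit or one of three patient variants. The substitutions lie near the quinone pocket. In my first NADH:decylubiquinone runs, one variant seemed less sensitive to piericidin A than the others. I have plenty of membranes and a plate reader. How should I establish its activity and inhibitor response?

You can carry on with NADH. Apparent resistance is suspect when the source has an alternative NADH dehydrogenase, NDH2, as many fungi and plants do. That enzyme supplies piericidin-insensitive turnover, and deamino-NADH is then needed to exclude it. Your cells are human and have no NDH2, so the usual assay followed by a titration is appropriate.

1. Measure protein in each preparation. Dilute the membranes in 20 mM Tris-HCl (pH 7.5) and 250 mM sucrose at 32 °C, adding alamethicin so that NADH can reach the enzyme. Choose a loading at which the rate is proportional to protein.
2. Add 200 µM decylubiquinone to paired wells, with and without 1 µM piericidin A. Match the solvent throughout and include wells without membranes.
3. Start with 200 µM NADH and fit the straight portion of A340 minus A380 against time.
4. Calculate µmol/min/mg as |ΔA/min| / (4.81 mM⁻¹ cm⁻¹ × path length in cm × protein in mg/mL). Use the actual liquid path in your plate.
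5. Take fully inhibited wild type as your baseline, and show both rates for every variant. A very slow variant can have a small percentage inhibition simply because most of its signal is background.
6. If the interesting variant clearly exceeds that baseline with inhibitor present, titrate piericidin against it and wild type. Keep the quinone concentration and the amount of complex I comparable. A reproducible shift toward higher concentrations supports reduced sensitivity.
7. Estimate content with 100 µM NADH and 500 µM APAD⁺, including piericidin and alamethicin. Follow A400 minus A450 using 3.16 mM⁻¹ cm⁻¹, and normalize the quinone rates that are above background.

Repeat the comparison with independent membrane preparations. That will tell you whether the substitution changes enzyme abundance, turnover or inhibitor response, although explaining the mechanism would take structural or spectroscopic work.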